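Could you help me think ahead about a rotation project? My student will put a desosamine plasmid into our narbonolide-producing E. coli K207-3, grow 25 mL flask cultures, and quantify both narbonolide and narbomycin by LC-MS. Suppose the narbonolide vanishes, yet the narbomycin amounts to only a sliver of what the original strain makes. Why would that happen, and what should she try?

This does happen. The desosamine operon can cost you all but about a thirtieth of your molar output, with no aglycone detectable. Deleting host routes that consume the same TDP-sugar precursor then improves titre more than tenfold.

Nobody knows why output drops. The deletions might help by freeing sugar precursor, although a simple shortage would not explain the absence of leftover narbonolide. Those genes also contribute to surface glycans, which suggests an untested idea: narbomycin inhibits the cells, and an altered envelope lets it out more readily.

Have her proceed in this order.

1. Grow sugar-plasmid and empty-vector strains together under the same antibiotics. Compare summed moles of the two compounds, with individual standards and checks on extraction and growth. This sizes the loss without explaining it.
2. If the gap is large, inactivate rmlC, wecD, wecE, vioA and vioB before touching the synthase. Leave operon copy number alone, because reducing it lowers titre.
3. Compare the mutant with its parent, expecting about a third of the aglycone-only output. Continue the project in whichever gives more narbomycin.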